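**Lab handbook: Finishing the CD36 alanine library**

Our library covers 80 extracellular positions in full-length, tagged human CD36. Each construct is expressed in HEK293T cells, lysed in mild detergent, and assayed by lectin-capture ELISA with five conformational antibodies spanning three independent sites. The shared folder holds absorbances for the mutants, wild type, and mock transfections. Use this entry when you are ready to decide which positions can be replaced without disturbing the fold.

Repeat the antibody panel by flow cytometry on fixed, permeabilized cells before marking any position tolerant.

1. **Include the ELISA passes.** Lysates can make a sensitive region look robust, possibly because extraction and capture change what antibodies encounter. If you must sample, cover buried and conserved positions.
2. **Titrate on wild type.** Excess antibody or lysate can conceal partial losses. Work in the linear range, with flow signals over five times background.
3. **Normalize both datasets.** Use 100 × (mutant − mock)/(wild type − mock) so that they share a scale.
4. **Set aside tag signals below about 40%.** Scarce protein binds little antibody however it folds.
5. **Apply one rule throughout.** Flag possible misfolding when all five antibodies are under 50%. Changing the rule would confound the comparison.
6. **Record whether each mutant passes both, fails both, or depends on format.** Replicate and group by region, because disagreement may be local. Too little is known to predict where.
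7. **Test surface delivery for disputed mutants.** Flow cytometry can also mislead.

Until then, record only that binding survived solubilization and lectin capture.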